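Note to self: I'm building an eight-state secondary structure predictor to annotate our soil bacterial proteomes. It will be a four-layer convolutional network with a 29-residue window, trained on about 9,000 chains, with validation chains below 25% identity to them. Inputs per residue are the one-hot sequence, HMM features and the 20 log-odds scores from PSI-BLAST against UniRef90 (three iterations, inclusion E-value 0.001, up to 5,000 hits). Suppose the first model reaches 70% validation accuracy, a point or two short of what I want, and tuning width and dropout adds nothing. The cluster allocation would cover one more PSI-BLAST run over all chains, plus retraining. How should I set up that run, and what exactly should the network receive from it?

At 70% on eight states, with width and dropout making no difference, I suspect the inputs more than network capacity. The 29-residue window misses distant strand partners, but another search cannot fix that. The identity cutoff makes gross leakage unlikely, so I accept the score as a starting point.

The tempting move is a deeper, looser search. Yet the HMM features probably capture much of the remote family information already, and relaxing the threshold risks admitting unrelated sequences. Raising the hit limit would mainly affect families that are already well sampled.

A later profile also changes more than the number of sequences. It averages over more distant relatives, whose loops and helix ends may differ from the query's, and those details matter for eight states. An early profile is noisier but stays closer to the query. Keeping only the last discards that view, although the search has already paid for it. Giving the network every stage seems more promising than replacing one endpoint with another.

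Solved proteins may also have more relatives than the soil proteins I want to annotate. Similar scores could then rest on very different amounts of evidence, so the network should be told the depth.

I would rerun against the same UniRef90 release with three iterations, E-value 0.001 and 5,000 hits, saving the alignment and resulting profile after every round. Each residue gets its one-hot code, unchanged HMM features, all 60 log-odds scores, and three values giving each round's log-transformed count of aligned residues, query included. Standardize using training statistics, and repeat the last profile when a search converges early. First confirm on a few chains that the rounds are saved separately, then compare against final-profile inputs from this same run using matched seeds. I think a small gain is more likely than not, but I doubt it will reach two full points.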